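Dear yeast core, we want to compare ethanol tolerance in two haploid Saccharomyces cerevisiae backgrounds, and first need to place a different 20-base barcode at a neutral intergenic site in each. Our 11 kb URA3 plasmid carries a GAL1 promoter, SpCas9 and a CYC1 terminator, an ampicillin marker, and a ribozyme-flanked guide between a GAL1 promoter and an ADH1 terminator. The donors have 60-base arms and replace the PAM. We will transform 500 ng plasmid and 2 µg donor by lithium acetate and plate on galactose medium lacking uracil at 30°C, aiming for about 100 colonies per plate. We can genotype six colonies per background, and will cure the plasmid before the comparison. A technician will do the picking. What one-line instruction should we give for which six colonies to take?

My first instinct is to ask for big, well-separated colonies, so I need to consider what makes a colony big here. Plating directly on galactose induces Cas9 and the guide at once, and uracil selection demands only that the plasmid marker is kept. Cutting kills or arrests most unrepaired cells, and the donor removes the PAM, so survivors should be enriched for edits. But a cell that never cuts also survives.

Is there an easy route to that? The plasmid carries the GAL1 promoter twice, and yeast recombines repeats readily, especially during transformation. Depending on their orientation, recombination could delete the intervening DNA and remove Cas9 or the guide while retaining URA3. Such a cell would avoid the arrest caused by a break, and possibly the burden of strong Cas9 expression too. A properly edited cell has to repair first and then keeps making Cas9. I cannot say how frequent escapers will be, but they would probably grow fastest, so choosing the largest colonies risks concentrating them in my six.

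Could the barcode itself affect size? That is unlikely with 20 bases at a neutral site. Crowding should matter little at 100 colonies per plate, and the 60-base arms are ample. The backgrounds may grow differently on galactose, but that only means size should be judged within each plate.

My remaining worry about small colonies is respiratory deficiency, which would spoil an ethanol comparison and would not be fixed by curing the plasmid. Petites generally grow poorly on galactose, so I would leave the pinpoints and confirm that the edited clones grow on glycerol.

I am moderately confident that size will be informative, and favouring smaller colonies costs little if it is not. My instruction would be: "For each background, pick six well-isolated colonies from the smaller ones on the plate, avoiding the largest and the pinpoints."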